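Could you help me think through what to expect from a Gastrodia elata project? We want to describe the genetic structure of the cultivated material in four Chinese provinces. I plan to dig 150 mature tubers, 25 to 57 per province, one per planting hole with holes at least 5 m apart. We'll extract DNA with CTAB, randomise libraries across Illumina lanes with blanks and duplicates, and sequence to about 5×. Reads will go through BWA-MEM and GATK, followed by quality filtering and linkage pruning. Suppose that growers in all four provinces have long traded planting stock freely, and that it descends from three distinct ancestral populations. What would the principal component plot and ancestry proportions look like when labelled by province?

Gastrodia is often multiplied vegetatively from immature tubers, as well as from hand-pollinated seed, so holes 5 m apart can still contain the same clone or close relatives. Some of your 150 samples may therefore be nearly identical. A heavily repeated clone can pull a principal component towards itself or claim its own ancestry component. Here, though, the three ancestral populations are distinct and their stock is shared among provinces, so repeats should mainly tighten and reweight the groups without creating a geographic pattern. Your sequencing duplicates will show how similar identical genotypes look at 5×, allowing you to keep one representative of each clone.

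You should expect about three clusters on the first two principal components, with province labels mixed within each. Where the lineages have been crossed, individuals will lie between clusters, with first-generation hybrids roughly midway between their parents. Trading alone moves tubers without mixing their genomes, so the clusters can remain sharp despite long exchange.

The ancestry analysis should be well described by K = 3. Sorted by province, the bars will show all three components in each province, with some individuals almost entirely one colour and any hybrids divided between colours. Provincial averages will differ somewhat through sampling and growers' preferences, but differentiation among provinces should be low compared with that among clusters. The structure will reflect ancestry, and a tuber's genotype will say little about where it was dug.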